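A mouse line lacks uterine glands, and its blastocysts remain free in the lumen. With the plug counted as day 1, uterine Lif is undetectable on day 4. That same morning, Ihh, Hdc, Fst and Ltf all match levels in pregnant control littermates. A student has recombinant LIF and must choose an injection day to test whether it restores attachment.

Attachment requires progesterone priming followed by LIF, so the right injection day is the day priming is complete. Progesterone targets rise and Ltf falls as that happens. When progesterone responses are blunted, these changes can run late, and LIF may fail on day 4 yet succeed on day 5. Here all four markers already match controls on day 4. It follows that priming is on time and the standard schedule applies. Inject LIF on day 4, then count blue dye bands on day 5 alongside glandless females given vehicle.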